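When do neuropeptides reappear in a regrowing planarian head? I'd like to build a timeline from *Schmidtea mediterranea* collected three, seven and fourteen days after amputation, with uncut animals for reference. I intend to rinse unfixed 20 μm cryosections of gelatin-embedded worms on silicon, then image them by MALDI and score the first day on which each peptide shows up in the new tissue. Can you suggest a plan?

Dry the rinsed sections from isopropanol with supercritical CO₂, since nitrogen or a desiccator will crack them. Cracking is visibly minimized this way, but how much remains uncertain. Submerge them in 100% isopropanol, exchange it for liquid CO₂, and spend 4 min above 1200 psi and 31 °C. Bleed slowly to 550 psi before venting.

Delicate regenerating tissue may still be lost, as may peptide, so a faint signal needn't mean scarcity. Photograph the new tissue before rinsing and after drying, score only sections that retain it, and report first detection rather than first production.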